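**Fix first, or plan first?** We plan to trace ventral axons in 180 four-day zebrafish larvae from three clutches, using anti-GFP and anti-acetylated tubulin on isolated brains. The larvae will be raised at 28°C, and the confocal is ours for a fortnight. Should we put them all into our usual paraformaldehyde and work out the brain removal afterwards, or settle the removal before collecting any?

**Best answer:** Most people would worry about fixation dimming the GFP, but you are detecting it with an antibody, so its own fluorescence isn't needed.

What matters is that you would be preserving a large batch that must later come apart. A fixative that bonds proteins to one another probably also makes connective tissue harder to digest, so an early, routine choice can leave you separating every specimen by hand.

With paraformaldehyde, you couldn't count on an enzyme to free the brains. At roughly five minutes per dissection, you would face fifteen hours with forceps.

So settle it first, and choose 2% trichloroacetic acid (TCA), which precipitates proteins without cross-linking them. Fix anesthetized larvae overnight at 4°C, making up the acid in PBST (PBS with 1% Triton X-100). Wash, then rock in 1 mg/mL collagenase in PBS for 10–20 minutes. Stop with PBST washes as soon as the bodies begin to break, or at 20 minutes. Swirl gently in a dish and collect the intact brains. Some antigens and bright-field detail suffer, but both of your stains work well.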